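Dear student,

A strict rule fitted to ordinary cases throws out true exceptions. Maize geneticists tracing a mutation that restores pollen fertility may demand it in every fertile descendant. But fresh mutations elsewhere also restore fertility, so a single plant can eliminate the right gene unless someone examines that exception. This brings me to your apples.

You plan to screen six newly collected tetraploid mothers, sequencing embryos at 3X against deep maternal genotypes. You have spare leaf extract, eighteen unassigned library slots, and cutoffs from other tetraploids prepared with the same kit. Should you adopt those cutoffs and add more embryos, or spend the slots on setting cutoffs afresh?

The inherited cutoffs assume that every true clone behaves like earlier ones, and leave no appeal for those that don't. A clonal family could be dismissed just as the correct gene is, and you would lose an apomict. Allowing a few exceptions, as in maize, won't help when a whole family shifts.

Such shifts occur in apple, though we don't know why or how often. Some genotypes mismatch their own DNA enough to seem outcrossed, despite identical ploidy, depth and chemistry. So take the second course, with three separate 3X libraries per mother alongside her embryos. Downsampling her deep reads would miss variation between libraries. Compare the six mothers' scores, and model any low scorers separately before judging their seeds.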